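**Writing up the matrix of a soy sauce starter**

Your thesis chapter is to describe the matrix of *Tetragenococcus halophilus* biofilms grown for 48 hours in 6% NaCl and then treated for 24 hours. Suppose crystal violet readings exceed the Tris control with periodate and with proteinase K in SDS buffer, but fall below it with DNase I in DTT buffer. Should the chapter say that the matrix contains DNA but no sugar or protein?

No. Those are the expected directions for these preparations in this system. Crystal violet tracks dye binding as well as material left after washing, so the increases neither exclude sugar and protein nor demonstrate extra biofilm.

Repeat the assay with each reagent beside its entire buffer, since Tris alone leaves SDS and DTT unaccounted for. The untreated film is still growing, so the DNase I decrease may represent removal or slower accumulation. Keep DNase I as your signal-lowering treatment, and present all three outcomes as changes in staining.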